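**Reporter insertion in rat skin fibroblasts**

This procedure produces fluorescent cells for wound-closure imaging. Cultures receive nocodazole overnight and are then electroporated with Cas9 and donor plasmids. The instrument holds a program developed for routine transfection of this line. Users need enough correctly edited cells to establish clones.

1. Arrest for 15 hours and start about 17% below the stored voltage, because arrested fibroblasts can mostly die at their normal setting.
2. Compare 75%, 85% and 100% of that stored voltage, keeping whichever leaves the most live transfected cells. Rat cells are untested and findings vary between labs.
3. Also try untreated cells with 70 µg/ml nocodazole in the cuvette at the normal voltage. Pretreatment adds little, whereas this may multiply apparent knock-in severalfold.
4. Include matched DMSO and sequence both junctions to check that any gain is real.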